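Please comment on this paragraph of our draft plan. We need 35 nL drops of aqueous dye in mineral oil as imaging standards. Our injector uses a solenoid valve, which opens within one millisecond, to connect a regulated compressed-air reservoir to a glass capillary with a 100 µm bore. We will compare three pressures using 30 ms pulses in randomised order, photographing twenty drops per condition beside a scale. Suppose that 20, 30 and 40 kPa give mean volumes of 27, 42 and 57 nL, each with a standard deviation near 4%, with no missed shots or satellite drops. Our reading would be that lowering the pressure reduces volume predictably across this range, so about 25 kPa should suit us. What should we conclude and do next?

The means rise by 15 nL for each 10 kPa, so the line has a slope of 1.5 nL per kPa and reaches zero volume at 2 kPa. That puts 35 nL at about 25.3 kPa. Before trusting it, I should ask whether something other than pressure-driven flow could draw so tidy a line.

Drift from a draining reservoir or a slowly clogging tip could mimic a pressure effect if the settings were run in sequence, but the order is randomised. Valve timing could matter for very short pulses, yet opening takes at most a thirtieth of this one. The air line might fill or vent slowly, but the pulse length stays fixed, so any such lag is already included in the calibration.

Surface tension could set the drop size itself, or make ejection erratic near a threshold. In the first case I would expect volume to depend only weakly on pressure, whereas it more than doubles. For the second, taking a typical water and oil tension of about 50 mN/m and a 50 µm radius gives a threshold near 2 kPa. That matches the intercept and lies far below the working range. The absence of missed shots and satellites also argues against a change in behaviour between the tested settings.

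Could the photographs give consistent but wrong volumes because the drops are flattened? A 35 nL sphere is only about 0.4 mm across, and at that size surface tension overwhelms gravity in oil. Spreading on a wettable surface would be different, but nothing described suggests it. As a rough cross-check, the slope corresponds to viscous flow of water through about five centimetres of this bore, which is a perfectly ordinary capillary length.

I am confident that your reading is right, since the target lies between well-behaved measured points. I would keep the paragraph and make the standards at 25 kPa with the same capillary, liquids and 30 ms pulse, expecting about 34.5 nL with a standard deviation near 1.4 nL.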